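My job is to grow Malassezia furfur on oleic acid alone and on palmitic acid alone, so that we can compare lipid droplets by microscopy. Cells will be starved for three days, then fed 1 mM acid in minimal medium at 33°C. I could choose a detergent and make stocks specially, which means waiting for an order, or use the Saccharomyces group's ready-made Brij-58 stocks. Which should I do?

The ready-made stocks are tempting because they're known to work, but that knowledge belongs to another yeast. Cells meet the whole formulation, and a species that can use the nutrient may still fail to grow on that preparation of it.

With Brij-58 and starved M. furfur, this is just what happens: neither acid supports growth, and using less detergent doesn't rescue it. Whether that is inhibition or poor delivery is unknown. Older reports of slight growth don't reassure me, since those cells may have been living on lipid from rich medium or Tween. I'd be photographing two sets of non-growing cells and labelling them as grown on different fats.

I'll wait, and order Tergitol NP-40, checking that it isn't Nonidet P-40. Each acid goes into 10% Tergitol at 10 mM, to be warmed, filtered and diluted tenfold, with the palmitic stock rewarmed first. Both should give efficient growth. A third culture with just 1% Tergitol should stay clear, which will let me attribute the growth in the other two to the acid I supplied.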